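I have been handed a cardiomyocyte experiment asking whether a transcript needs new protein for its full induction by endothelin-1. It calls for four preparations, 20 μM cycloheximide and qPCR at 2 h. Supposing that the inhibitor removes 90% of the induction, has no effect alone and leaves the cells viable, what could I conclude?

I have only one late reading, and effects can fade before such readings are made. Small clots lodged in a rat's brain can be cleared within a day, leaving no sign of their arrival.

With cycloheximide, partly inhibited transcripts can recover by 2 h, probably through stress kinases and missing repressors, and pass for immediate early. But that error requires me to infer independence from a lack of inhibition. Here I would be looking at 90% inhibition. Some catch-up may well have occurred, yet it could only have narrowed the gap.

Resistance at 2 h would leave the class open, whereas strong inhibition answers my question. I'll keep the single harvest. With inhibition above 80% and no inhibitor-only effect, I would report that full induction needs new protein, as expected of a second phase transcript.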